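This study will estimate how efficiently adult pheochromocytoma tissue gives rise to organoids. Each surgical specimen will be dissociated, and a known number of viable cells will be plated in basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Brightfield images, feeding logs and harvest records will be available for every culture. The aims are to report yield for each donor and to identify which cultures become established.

The unit of observation will be the entire well. Organoids can arise beyond the matrix from about two weeks, so counts restricted to domes could classify productive cultures as negative.

Wall-to-wall 4× tile scans, spanning the floor and dome depth, will be acquired at plating and weekly, with the original dome outline recorded. One size threshold will apply to all donors, and aggregates present at baseline will be excluded.

Three categories will be tallied: outside organoids, organoid-like structures inside, and dense clusters. The last form when an internal cell network contracts at around four weeks, and they will not contribute to yield. Yield will equal organoids divided by viable cells plated, reported by location and culture day. No slow culture will be classed as failed at six weeks, since first passage can take nine.

Spent medium will be inspected before disposal. Harvests will include medium and floor rinses, with clusters collected separately and recovery checked by rescanning.

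Because evidence for this distribution is limited, we will tabulate location for each donor before considering any smaller imaging area.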